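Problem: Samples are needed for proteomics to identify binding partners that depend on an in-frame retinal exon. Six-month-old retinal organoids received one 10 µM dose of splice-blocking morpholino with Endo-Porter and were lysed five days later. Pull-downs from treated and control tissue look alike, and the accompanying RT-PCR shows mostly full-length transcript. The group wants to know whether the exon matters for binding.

Likely cause: The lysates were made before much skipping had developed, so similar pull-downs say little about the exon. The response in mature retinal tissue can grow for a month, and existing protein must also be replaced.

Remedy: Repeat with 10 µM every week and lyse no earlier than day 28. This may shift more than half of the mRNA to the skipped form, whereas one dose may shift around a third. Avoid rushing the process with a stronger dose, because toxicity from about 25 µM upward could itself alter the pull-down.

Before submitting samples: These yields are poorly established across targets, so test sister organoids weekly using 100 × skipped / (skipped + full-length). Include equally old organoids given control oligo on the same schedule. If values are low but increasing, allow further weeks and doses.

Before interpreting them: Measure total transcript and bait protein. Skipping can lower protein abundance even when the reading frame and mRNA level are preserved. Compare with a knockdown of all isoforms before calling a lost partner exon-dependent.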